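Anyone displaying a receptor on yeast would assume that its whole outer region gives the best antibody binding. Yet trimming a short hydrophobic stretch beside the membrane can greatly improve the signal, probably because that stretch makes the protein aggregate inside the cell.

Likewise, in truncation mapping, a protein that is dead with part of a region missing can regain some activity when the entire region goes. The remnant possibly interferes with the rest. In both cases, something present conceals what the remainder can do.

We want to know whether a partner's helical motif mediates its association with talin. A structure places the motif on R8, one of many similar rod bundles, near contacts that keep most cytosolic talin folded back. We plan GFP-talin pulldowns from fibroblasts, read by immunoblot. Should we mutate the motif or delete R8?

Deleting a piece assumes that everything else behaves as before, which fails if the piece was suppressing its neighbours.

| Role | Display | Truncation | Talin |
|---|---|---|---|
| Suspected mask | Hydrophobic stretch | Remnant | Closed fold |
| Underestimated | Antibody binding | Remaining activity | Other bundles |

Unlike a troublesome remnant, R8 is also a binding site, so even its clean removal mixes a loss with a possible gain. Persistent binding could wrongly discredit the motif.

Deleting R8 can raise recovery above wild type, probably because the sites exposed outweigh the one lost. Treat wild type as a potentially masked baseline, and mutate the motif. Replace its most buried hydrophobic residues with alanine, which should disable binding at every bundle that recognises it. Compare both partner versions over at least three experiments, normalised to captured talin, with a GFP-only control.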